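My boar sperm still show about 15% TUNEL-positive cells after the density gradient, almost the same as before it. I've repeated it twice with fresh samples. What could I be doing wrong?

I'd suspect the TUNEL assay first. Fresh semen from fertile boars usually reads below about 5%, so an unchanging 15% suggests background or a misplaced threshold. Run a control without TdT and a DNase-treated positive, and inspect the slides with a nuclear counterstain. Count only nuclear signal, excluding droplets, midpieces and debris. If the negative control glows, wash more thoroughly and reset the threshold.

Next, the gradient may be letting everything through. If you recover over about 80% with no improvement in morphology or viability, reduce the load and spin. With a silica colloid, try 1 mL containing 100 million sperm over 2 mL each of isotonic 45% and 90%, at 300 × g for 20 minutes with the brake off. Remove the upper layers completely, then collect the pellet with a clean tip. If you collect from an iodixanol cushion instead, it may be pooling damaged and intact sperm. In stallions, both float on 40%, but damaged ones tend to sink through 30%. Boar densities may differ, so try a few intermediate concentrations and test each band.

Less likely, handling adds damage that cancels the gain. Keep the sperm at room temperature, wash once and fix both samples promptly in fresh formaldehyde.

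One run should distinguish these causes. Test raw semen, interface and pellet alongside the controls and a proven boar. If he also reads 15%, suspect staining or handling. If he reads low and your gradient improves morphology, the damage is probably real but in sperm that your layers don't separate. Try swim-up, or retest in six to eight weeks if there has been fever or heat stress.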